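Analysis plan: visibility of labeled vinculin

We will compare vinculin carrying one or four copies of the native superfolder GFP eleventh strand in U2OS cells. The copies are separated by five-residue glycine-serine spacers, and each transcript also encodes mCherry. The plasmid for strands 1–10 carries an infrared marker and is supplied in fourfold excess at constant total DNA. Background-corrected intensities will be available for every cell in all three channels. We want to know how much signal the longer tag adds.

The native array will be analyzed as built. Repeats need trimming and rescreening when a strand performs poorly in tandem, as the mNeonGreen3A strand does, probably because its hydrophobic residues stick together. Our strand comes from superfolder GFP, which repeats well with these spacers, so no redesign is planned.

For each construct, we will calculate B as the median green-to-mCherry ratio among infrared-positive cells. We will report B(4)/B(1) as the gain, expecting roughly two- to threefold, and will treat a value in that range as normal performance.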